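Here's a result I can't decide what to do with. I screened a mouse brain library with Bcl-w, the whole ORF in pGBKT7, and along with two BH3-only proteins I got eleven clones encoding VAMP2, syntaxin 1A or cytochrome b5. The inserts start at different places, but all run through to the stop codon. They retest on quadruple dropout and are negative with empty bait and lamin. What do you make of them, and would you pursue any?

They're probably tail-anchor artefacts, and I'd pursue the BH3-only hits instead. All three proteins, like Bcl-w, end in a hydrophobic anchor, which every insert retains. Nonspecific association between those tails would retest well, and neither empty bait nor lamin controls for it.

One round of transformations should settle it:

1. Test Bcl-w lacking roughly its last 20 residues. I'd expect the BH3-only hits to stay and these eleven to disappear.
2. Remove the anchor from one prey of each kind, checking expression by blot.
3. Test the intact preys against an unrelated tail-anchored bait. Growth there indicates nonspecific binding. This is the deciding test, since real interactions can also vanish when an anchor is removed.

Revisit any that binds without the anchors, or proves specific for Bcl-w's tail and holds up in mammalian cells. Use the truncated bait to cut this background in further screening, accepting that it will miss any anchor-dependent partners.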